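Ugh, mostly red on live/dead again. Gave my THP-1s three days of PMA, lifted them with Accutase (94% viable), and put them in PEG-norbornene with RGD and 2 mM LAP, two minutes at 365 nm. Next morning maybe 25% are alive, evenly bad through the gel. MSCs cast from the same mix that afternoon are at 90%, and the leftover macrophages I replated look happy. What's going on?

My best bet is that you're casting them after differentiation. PMA-treated THP-1s can die under a cure that MSCs and undifferentiated THP-1s tolerate, possibly from radical damage. Encapsulate them as monocytes, then give 200 nM PMA in the gel for 72 hours and wash at least twice. This doesn't hold in every lab, so test it on a few gels first.

Next likeliest is poor attachment, since your replated cells had plastic to grab. For that, try 2 mM RGD or add fibronectin.

To separate them, cast your usual gel, a monocyte gel and an extra-RGD version, then stain at 2 and 24 hours and after PMA. Confirm differentiation with CD11b and CD68. Also wash and replate some cells from uncured precursor to check for ingredient toxicity.

If you must differentiate first, try 1 mM LAP for 30 to 60 seconds, checking that a cell-free gel sets properly. If survival stays poor, test PEG-vinyl sulfone, which crosslinks with your thiols without radicals, or 2 mg/mL collagen I.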